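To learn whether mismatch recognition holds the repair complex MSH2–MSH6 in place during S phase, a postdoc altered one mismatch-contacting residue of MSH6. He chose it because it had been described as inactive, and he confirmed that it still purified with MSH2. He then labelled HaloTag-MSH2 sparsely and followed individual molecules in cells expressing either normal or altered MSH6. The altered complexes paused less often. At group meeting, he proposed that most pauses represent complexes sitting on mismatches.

The tracks show that something holds the mutant less well, but they cannot identify it. This complex also binds PCNA at replication sites, and a substitution can weaken such a contact while leaving dimer formation intact. Losing a slow partner would reduce pausing even if mismatches contributed almost nothing. Following single molecules does not remove that ambiguity.

He should therefore purify both complexes through tagged MSH2 from matched S-phase cultures and blot for MSH6 and endogenous PCNA. The quantity to compare across replicates is PCNA per recovered dimer. Binding between isolated fragments is a poor substitute, because fragments may omit contacts.

He also needs to measure mismatch binding and repair with his own construct beside wild type. A mutant described as inactive elsewhere may retain activity in his hands.

His proposal gains support if a verified mutant keeps its partners and still pauses less, especially if an independent substitution agrees. If such a mutant pauses normally, mismatch recognition is probably not the main restraint, and his first mutant probably has another defect.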